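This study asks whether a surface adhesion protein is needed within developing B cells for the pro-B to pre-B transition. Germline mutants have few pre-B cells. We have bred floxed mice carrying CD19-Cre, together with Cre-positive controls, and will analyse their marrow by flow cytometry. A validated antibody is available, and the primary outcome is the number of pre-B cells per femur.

The customary analysis would compare counts and treat every CD19-positive cell as a knockout. However, excision can lag behind promoter activity, and protein outlasts its gene, so cells could complete the transition before losing it.

We will therefore first genotype sorted pro-B, pre-B, immature and mature B cells. At each stage, we will calculate retained protein from fluorescence as (deleted − background) / (same-stage control − background), confirming deletion in the sorted fractions used. We will predict a germline-like block only if most pro-B cells lack the protein before the transition.

Within each mouse, deletion that declines with maturity will suggest selection for escapees, whereas an increase will suggest continuing, tolerated excision. Downstream signalling will be reported separately from cell counts. Germline mutants will provide the reference for complete absence, although their defect need not be intrinsic to B cells.

If counts are normal and pro-B cells retain protein, we will conclude only that this degree of loss is tolerated. We will then validate and use the earlier Mb1-Cre driver.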